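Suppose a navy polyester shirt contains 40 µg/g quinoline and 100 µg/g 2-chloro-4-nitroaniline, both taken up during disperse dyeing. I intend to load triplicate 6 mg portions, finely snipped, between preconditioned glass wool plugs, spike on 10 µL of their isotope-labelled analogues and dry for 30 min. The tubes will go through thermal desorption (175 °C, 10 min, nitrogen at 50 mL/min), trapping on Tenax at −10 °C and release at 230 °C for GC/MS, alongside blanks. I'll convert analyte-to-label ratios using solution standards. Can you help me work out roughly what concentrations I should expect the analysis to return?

Each 6 mg portion contains 240 ng of quinoline and 600 ng of 2-chloro-4-nitroaniline, which is ample for GC/MS. The labels correct for trapping and transfer losses, but they sit on the surface, so they would not correct for analyte left inside the fibres.

Is ten minutes enough to get it out? Polyester melts near 255 °C, but diffusion depends on its glass transition, at roughly 80 °C. At 175 °C, the amorphous regions that hold these compounds are mobile, and even the larger dye molecules penetrate them during dyeing at about 130 °C. Taking a fibre radius of 5–10 µm and a rough diffusion coefficient of a few times 10⁻⁹ cm²/s gives a characteristic release time of about a minute or less. Ten minutes under flowing nitrogen should therefore remove nearly all of both compounds.

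Expect about 40 µg/g quinoline and 100 µg/g 2-chloro-4-nitroaniline, with ordinary analytical scatter of roughly 10–20%.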